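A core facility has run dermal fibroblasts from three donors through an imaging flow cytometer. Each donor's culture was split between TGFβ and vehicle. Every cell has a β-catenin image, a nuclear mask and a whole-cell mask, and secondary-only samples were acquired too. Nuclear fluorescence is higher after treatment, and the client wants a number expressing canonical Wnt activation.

Reporting that increase as activation could mistake abundance for signalling. TGFβ can increase all β-catenin pools, even the "active" form, without inducing Wnt transcription.

Let a represent cytoplasmic signal, e nuclear enrichment, and bN and bC the secondary-only backgrounds. Mean intensities are then:

C = a + bC

N = ea + bN

Raising either a or e increases N. Eliminating a gives:

e = (N − bN)/(C − bC)

Calculate this per cell and compare within donors. Expect APC knockdown to increase e, whereas proportional accumulation cannot. Findings vary between laboratories, so verify yours with a TOP/FOP reporter.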